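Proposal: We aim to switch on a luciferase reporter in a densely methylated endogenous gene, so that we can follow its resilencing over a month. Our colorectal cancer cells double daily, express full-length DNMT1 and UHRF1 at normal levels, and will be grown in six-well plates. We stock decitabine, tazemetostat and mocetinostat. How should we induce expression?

Review: Choosing a drug from methylation status assumes that the rest of the silencing machinery is sound. That can fail when a protein has been altered, since one change may remove several functions. An alanine meant only to block phosphorylation of phospholipase D1, for example, reportedly eliminates its resting activity too. With scarce, truncated DNMT1, EZH2 or class I HDAC inhibitors alone can lift a still-methylated reporter tenfold or more, probably because repressors are poorly recruited.

That requires compromised DNMT1, however, and yours is whole and normally abundant. In such cells, histone-directed drugs alone do little to densely methylated genes, and demethylation generally has to come first. Take the usual route: titrate decitabine over three days in dividing cultures, choose a tolerated dose that gives clear induction over vehicle, and wash it out to start your time course.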